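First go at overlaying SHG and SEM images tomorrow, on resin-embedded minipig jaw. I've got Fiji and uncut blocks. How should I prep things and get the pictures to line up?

Image the same polished block face in both, doing SHG first because coating and electron beam damage can spoil it.

- Cut a parallel-sided slab, grind wet to P4000, and polish to 1 µm diamond.
- Scribe three or four asymmetric marks nearby and photograph them.
- Collect backward SHG at around 880 nm with a 440 nm filter, taking an overview and shallow stacks.
- Carbon coat without repolishing, ground the surface, and use backscattered electrons at 15 to 20 kV. Low vacuum works if you can't coat.

In Fiji's BigWarp, match the centres of 10 to 15 well-spread lacunae or canals with an affine transform, checking the fit on unused ones. Avoid aligning on bone edges, because unmineralized osteoid gives SHG but can be invisible in backscatter. Use the topmost SHG plane, since SEM sees only the surface. If nothing matches, check whether one image is mirrored.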